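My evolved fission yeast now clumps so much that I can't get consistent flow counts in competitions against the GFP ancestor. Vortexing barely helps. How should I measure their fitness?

Try breaking up the clumps chemically before giving up on flow. Fission yeast flocculation usually depends on calcium and galactose-binding adhesins, so flocs simply reform after vortexing. Wash a sample in 50 mM EDTA at pH 8, resuspend it in calcium-free buffer with 5 to 10 mM EDTA, and compare it under the microscope with an untreated sample. If clumps remain, try adding 200 mM galactose. If either works, keep it in the sample buffer and mix just before acquisition.

If neither helps, stain with calcofluor. Chains or branched clusters joined at septa indicate a cell separation defect. A few short, low-power sonication pulses may help, but check with propidium iodide that you aren't selectively killing one competitor. Don't just gate out the clumps, since that discards mostly evolved cells and underestimates their fitness. Mixed clumps also read as GFP positive.

For clusters that won't separate, I'd switch to qPCR or digital PCR on DNA from the whole mixture. Measure GFP against a single-copy gene shared by both strains to get the ancestor's fraction, and obtain the evolved fraction by subtraction. That gets noisy when the evolved strain is rare, in which case an assay for one of its own mutations is better. Avoid colony counts and optical density, which clumping also distorts.

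Whichever readout you use, validate it on 10:90, 50:50 and 90:10 mixtures, prepared by mixing dispersed cells or, for PCR, quantified DNA. Then run at least four replicate competitions from about 1:1 for 20 to 30 generations, or fewer if one strain drops below 10%. Calculate the selection coefficient as the slope of ln(evolved/ancestor) against generations, and subtract the value for the unlabelled ancestor against the GFP strain.

Keep the competitions in your original evolution conditions and disperse only the measurement samples, since clumping or settling may be the adaptation itself. Sampling clumps is noisy too, so harvest an entire parallel culture at each time point if you can.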